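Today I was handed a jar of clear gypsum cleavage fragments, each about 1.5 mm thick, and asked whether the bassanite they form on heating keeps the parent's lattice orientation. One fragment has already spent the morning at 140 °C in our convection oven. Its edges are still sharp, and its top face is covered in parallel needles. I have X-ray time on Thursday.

I am tempted to mount that fragment, but I expect essentially random bassanite beneath those needles. Even at this thickness, water probably stays inside, dissolving gypsum and precipitating unaligned crystals. Oven airflow cannot reach it.

So I must grind before heating. I will sieve fresh material below 35 µm, give it an hour at 130 °C and take electron diffraction patterns from several grains, working quickly to limit beam damage. If porous grains that began as single crystals give single-crystal bassanite spots, that supports inheritance. Thursday's fragment will be my coarse comparison.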